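Check for monocyte gains when depleting neutrophils

In mice with skin inflamed by repeated applications of the phorbol ester TPA, murinized anti-Ly6G (clone 1A8 with a mouse IgG2a Fc) raises blood monocyte counts compared with an isotype antibody. This happens at 200 μg intraperitoneal doses that essentially eliminate neutrophils from blood and skin. The usual validation, confirming only that neutrophils are gone, misses this second change. You could then credit a phenotype to neutrophil loss when two populations have changed. Extra monocytes could create an effect or hide one, although that is unproven.

The monocyte percentage also rises in inflamed skin, but a gain in number there is not established. Removing abundant neutrophils can raise the share of other cells by arithmetic alone.

The original rat 1A8, at the same dose in the same model, depletes neutrophils less completely and causes no detectable monocyte rise. The reason for the difference in monocytes is unproven. It could be the mouse Fc, or it could be the deeper depletion, in which case any equally thorough method could raise monocytes too.

By default, measure monocytes as well as neutrophils against inflamed isotype controls, gating neutrophils without Ly6G. A workable schedule is blood 24 hours after each dose and tissue at the endpoint. Use absolute counts, adding counting beads to the tissue digest. If neutrophils are gone and monocyte counts match controls with reasonable precision, keep the regimen, even if the percentage rises. If monocyte counts rise in blood or tissue, repeat with rat 1A8 before interpreting the phenotype.

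For that repeat in the TPA model, give 200 μg of rat 1A8 intraperitoneally alongside each of four TPA applications over two weeks, with its own isotype control. Mice can mount a neutralizing response to rat antibody, so confirm substantial tissue depletion at the endpoint. Confirm stable monocytes too. The remaining neutrophils weaken a negative result, so read the two regimens together.

The monocyte rise need not change the outcome: TPA-induced epidermal thickening is unaffected by either antibody. The rise reportedly happens elsewhere, but how far it extends to other models, strains or doses is unproven, so count monocytes there too.

If the phenotype agrees under both regimens, treat extra monocytes as an unlikely explanation. If it differs, or rat 1A8 depletes poorly or raises monocytes, withhold the conclusion and try an independent method, such as genetic neutropenia, with the same counts.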